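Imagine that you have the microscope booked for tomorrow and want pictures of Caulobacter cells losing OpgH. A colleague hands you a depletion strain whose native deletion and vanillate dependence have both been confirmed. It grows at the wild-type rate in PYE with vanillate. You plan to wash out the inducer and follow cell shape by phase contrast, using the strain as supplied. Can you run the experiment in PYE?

Yes, you can. Some of you will hesitate, because PYE can cause trouble with this genotype. Remember when that happens, though. It happens while you are making the strain or introducing another construct, when cells must survive transformation and selection. For those jobs, you use M2G with inducer at every stage, however healthy an established culture looks in PYE.

Now look at what you were handed. The strain is finished, and phase contrast requires no new DNA. You are simply growing it, and PYE with inducer serves that purpose well.

So grow your culture to exponential phase at 30°C in PYE with 0.5 mM vanillate. Wash the cells in plain PYE, divide them between two flasks, and put vanillate back into one. Image both at intervals, diluting as needed to keep them growing. You should see normal cells in the induced flask and, after about five hours, bulges near the stalked pole in the other. Moving to M2G would only make you wait longer for those bulges, so keep your booking and your plan.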